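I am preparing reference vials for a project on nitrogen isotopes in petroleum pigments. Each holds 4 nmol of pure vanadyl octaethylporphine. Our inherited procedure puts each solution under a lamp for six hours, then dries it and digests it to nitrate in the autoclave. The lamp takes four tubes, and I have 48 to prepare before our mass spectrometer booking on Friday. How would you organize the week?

The nitrate you measure forms when the oxidant destroys the pigment ring and oxidizes its four nitrogens. Hot persulfate also generates acid, consuming two hydroxides per molecule. Weakly basic recipes have little reserve, which probably explains the low yields that made irradiation seem essential. With ample base, your compound converts nearly completely without it, so twelve lamp sessions are probably unnecessary.

On Monday, prepare 0.05 M recrystallized K2S2O8 in 0.5 M NaOH. Give three aliquots and a blank the usual six hours in dichloromethane, and leave a matching set unexposed. Keep solvent volumes low to limit stray nitrogen. Dry everything in combusted vials, add 1 mL of reagent, close tightly, and autoclave for 55 minutes at 120°C.

On Tuesday, look for about 16 nmol of blank-corrected nitrate by chemiluminescence, rechecking the base if it is low. Arrange an early δ15N check between the sets and against the elemental analyzer value, because the shortcut has had little independent testing. If they agree, digest the remainder together without irradiation. Your petroleum fractions still need the lamp until separately validated.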